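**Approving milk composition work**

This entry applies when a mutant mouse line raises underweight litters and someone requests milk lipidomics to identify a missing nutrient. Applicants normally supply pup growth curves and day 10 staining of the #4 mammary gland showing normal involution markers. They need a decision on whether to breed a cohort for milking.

1. Request thoracic #3 data first, because that pair can involute while #4 markers stay normal, leaving pups short of milk.
2. Assess alveolar abundance, pSTAT3, pSTAT5 and cleaved caspase-3 in both glands of each dam against position-matched controls. Keep positions separate, since pooling hides local regression.
3. Prioritize lipidomics if both are normal. If either shows alveolar loss, elevated pSTAT3 and cell death, and lowered pSTAT5, investigate involution first.
4. Check each new line, because evidence on how often positions disagree is sparse.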